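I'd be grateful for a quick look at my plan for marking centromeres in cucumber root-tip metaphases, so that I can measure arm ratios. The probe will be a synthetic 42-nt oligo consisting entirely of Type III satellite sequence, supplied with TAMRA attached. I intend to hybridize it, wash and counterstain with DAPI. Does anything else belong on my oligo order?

No, that oligo is all you need. Extra oligos matter when cucumber chromosomes are painted with double-stranded PCR probes carrying two artificial flanks. There, four labelled secondaries, covering both flanks and their complements, give more signal than two. Your probe consists wholly of target sequence and carries its own dye, so it has no flanks for secondaries to bind. Denature the chromosomal DNA, hybridize and wash under your usual oligo conditions, counterstain with DAPI, and measure each arm from the middle of the TAMRA signal.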